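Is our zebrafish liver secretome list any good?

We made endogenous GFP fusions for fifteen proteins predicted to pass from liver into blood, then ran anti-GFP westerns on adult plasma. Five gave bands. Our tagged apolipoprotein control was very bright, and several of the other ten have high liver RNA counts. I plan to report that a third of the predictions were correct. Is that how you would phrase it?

Your only positive control is an apolipoprotein, one of the easiest things to see in plasma. It says little about scarce proteins, or those whose tags are cleaved or hinder secretion. Such blots may miss half or more of real circulating proteins, although the evidence is thin and you need your own estimate for fish.

Assemble at least five established plasma proteins with comparable endogenous tags, spanning your candidates' abundance, size and processing. Blot them identically, alongside untagged and intracellular GFP fish. Count reproducible, correctly sized bands above background and leakage, and keep the failed positive controls in the denominator.

If k of n appear, sensitivity is s = k/n and the miss rate is 1 − s. Report the 95% Wilson interval for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

Now compare your five with 15 × s. Similar numbers are compatible with a good list, while a large shortfall suggests wrong predictions or easier controls. The other ten remain inconclusive, including those with abundant RNA, since transcript levels need not predict detection.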